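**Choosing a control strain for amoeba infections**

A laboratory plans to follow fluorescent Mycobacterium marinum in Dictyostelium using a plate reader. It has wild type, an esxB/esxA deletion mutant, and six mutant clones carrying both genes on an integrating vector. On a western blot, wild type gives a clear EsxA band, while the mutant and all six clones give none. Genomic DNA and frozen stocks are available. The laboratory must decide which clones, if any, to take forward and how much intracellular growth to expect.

The usual approach is to require a near-wild-type EsxA band, but this can discard working clones. A complement with undetectable EsxA can grow roughly as well as wild type, probably because growth needs less protein than the blot detects. The wild-type band shows only that wild-type amounts are visible, and expression in broth may differ from expression during infection.

1. Select by genotype. Reject clones with incorrect integration, a mutated insert, an intact native locus, or poor broth growth. Keep the rest regardless of band strength, and provisionally expect growth near wild type. This decision matters most.
2. Describe expression by probing lysates and filtrates for both proteins, with long exposures beside the mutant. Trace EsxB indirectly supports EsxA production because the two are coexpressed. Dilute wild-type lysate to estimate the detection limit.
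3. Choose two or three verified clones and a comparison time before infecting. Report every chosen clone.
4. Infect alongside wild type and the mutant, following fluorescence for about 72 hours at 25°C in at least three independent experiments. Confirm similar starting loads, and divide each curve by its initial value.
5. Use fold changes at the chosen time to calculate rescue as (complement − mutant)/(wild type − mutant). Zero means no rescue and one means full rescue. Estimate uncertainty from variation between experiments.
6. Accept complementation if growth reproducibly exceeds the mutant's and approaches wild type's. If it fails, check the envelope lipid PDIM by thin-layer chromatography. Hemolysis is no substitute, since PDIM-deficient bacteria can lyse red cells normally yet grow poorly in amoebae.

The evidence is narrow and the minimum EsxA requirement is unknown, so your own infections must settle whether a clone works. Restored growth does not establish normal secretion, vacuole damage, or virulence in animals.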